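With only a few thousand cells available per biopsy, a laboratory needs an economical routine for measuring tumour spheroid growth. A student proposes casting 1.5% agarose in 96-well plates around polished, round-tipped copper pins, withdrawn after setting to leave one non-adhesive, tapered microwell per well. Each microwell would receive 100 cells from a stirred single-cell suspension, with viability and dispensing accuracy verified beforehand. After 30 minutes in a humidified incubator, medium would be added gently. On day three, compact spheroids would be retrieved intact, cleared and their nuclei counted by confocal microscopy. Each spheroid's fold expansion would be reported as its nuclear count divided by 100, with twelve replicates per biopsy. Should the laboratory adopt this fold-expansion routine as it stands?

Dividing by 100 gives fold expansion only if the final count is accurate, the wells permit normal growth, and each spheroid actually starts from about 100 cells.

Intact retrieval and clearing should make such small spheroids countable. Dispensing is verified, and random sampling contributes about 10% variation per well, or 3% across twelve. Cells settling at a few micrometres per second travel several millimetres in 30 minutes, so gentle medium addition is reasonable. The copper is withdrawn before seeding, although it could leave ions in the gel, which a prior viability check would not detect. Inert pins would cheaply remove that uncertainty.

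The weakest assumption is the starting number. The checks establish that 100 cells are delivered, but the final count includes only the cells that joined the spheroid and their descendants. A non-adhesive taper gathers cells without making them cohere. Some viable biopsy cells may die without anchorage, while others may remain loose and be left behind at retrieval. A compact spheroid reveals nothing about how many were excluded.

The reported ratio is therefore the fraction incorporated multiplied by the subsequent expansion. If 50 cells aggregate and double, the result is 1.0, exactly as if all 100 aggregate and never divide. Three days allows few divisions, so this error could rival the growth being measured. It may also differ between biopsies, and replication cannot average it away. Separating the two factors requires a count after aggregation, which would cost 1,200 more cells for twelve wells.

The laboratory should therefore adopt the routine only in amended form. Cast with stainless steel pins, and retrieve and count sister spheroids from each biopsy as soon as they have compacted. Net fold expansion over the intervening period is then the day-three count divided by that measured starting mean.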